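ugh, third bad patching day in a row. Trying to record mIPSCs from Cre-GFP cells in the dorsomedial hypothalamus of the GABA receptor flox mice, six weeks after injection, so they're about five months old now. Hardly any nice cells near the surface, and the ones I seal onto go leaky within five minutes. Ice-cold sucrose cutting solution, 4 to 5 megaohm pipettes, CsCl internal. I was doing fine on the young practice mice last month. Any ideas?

My best bet is slice health. Five-month-old tissue tolerates cutting much less well than young tissue, and cold sucrose often isn't enough. I'd switch to NMDG protective recovery.

1. Perfuse under deep anesthesia with about 25 mL of cold, carbogenated NMDG solution (pH 7.3 to 7.4, 300 to 310 mOsm), and cut at 250 to 300 microns in the same solution.
2. Recover in NMDG at 32 to 34 °C for 10 to 12 minutes. Time this carefully, since longer can compromise the cells.
3. Hold in room temperature HEPES aCSF with ascorbate, pyruvate and thiourea for an hour, then aim for cells 40 to 80 microns deep.

To check the cause, patch GFP-negative cells outside the injection site. If only green cells are bad, suspect Cre or viral toxicity, and try a three to fivefold dilution or recording at three to four weeks. Weeks without inhibition might also be killing them, so in that case compare cleaved caspase-3 and neuron counts with Cre-injected wild types. If healthy-looking cells everywhere go leaky, thaw fresh internal, check that it is about 10 to 20 mOsm below your aCSF, and look for pipette drift. One young mouse with the same solutions will separate age from a rig or solution problem.

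Try NMDG on an age-matched spare first. Once recordings hold, remember that a successful knockout may have very few mIPSCs, so judge quiet cells by access resistance and holding current.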